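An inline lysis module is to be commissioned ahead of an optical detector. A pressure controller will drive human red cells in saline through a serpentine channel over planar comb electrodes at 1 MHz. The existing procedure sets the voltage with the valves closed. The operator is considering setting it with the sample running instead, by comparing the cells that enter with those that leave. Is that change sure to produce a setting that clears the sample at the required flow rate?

Set the voltage with the sample running. With the valves closed, a working module may appear dead, because red cells in saline can rest unlysed on the centres of planar electrodes that lyse flowing cells. That behaviour is thinly documented, and is only a risk for this layout. To check, compare 20 seconds closed and running, with fresh sample at equal voltage and starting temperature.

No, the change does not guarantee a usable setting. It is the right test, but faster flow needs more voltage, and the module may overheat or reach its driver's limit first.

Confirm that intact cells exit during 10 unpowered seconds. Apply power and allow about 20 seconds for the outlet to empty while cells keep entering. Hold the outlet well below 55 °C, using a calibrated sensor. Switch off, confirm that cells return, cool the module and repeat across voltages and speeds. Count the effluent and a power-off flush to exclude trapping.

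Accept the module if it clears at the required flow. Otherwise, raise the voltage within the temperature limit or reduce the flow.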